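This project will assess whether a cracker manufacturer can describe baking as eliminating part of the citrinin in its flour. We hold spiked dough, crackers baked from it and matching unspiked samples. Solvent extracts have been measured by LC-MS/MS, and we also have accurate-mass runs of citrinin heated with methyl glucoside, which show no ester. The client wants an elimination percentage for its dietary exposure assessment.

We will test for starch-bound forms before interpreting any loss. The glucoside runs will carry no weight, because that compound can deplete citrinin without revealing the binding that starch undergoes.

Our reference will be citrinin heated on starch (140 °C, 60 minutes) and digested with α-amylase. Because conjugates appear mainly after losing water and carbon dioxide, we will develop triple-quadrupole transitions from m/z 369.154, checking for fragment 207.102. The assignment has limited support, so we will verify a 6.020 Da shift in citrinin heated with ¹³C₆-glucose.

Each 1 g food sample will receive 4 mL acetate buffer (50 mM, pH 4.9) and 200 µL heat-stable α-amylase for 30 minutes at 95 °C, followed by 1 mg amyloglucosidase overnight at 55 °C.

We will report free citrinin, decarboxycitrinin and conjugate as molar fractions of the spike, labeling the remainder unaccounted for. Conjugate values calibrated against citrinin are semiquantitative and probably low, owing to incomplete digestion and weaker ionization. Since conjugate toxicity is untested, one exposure scenario will give no credit for baking.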